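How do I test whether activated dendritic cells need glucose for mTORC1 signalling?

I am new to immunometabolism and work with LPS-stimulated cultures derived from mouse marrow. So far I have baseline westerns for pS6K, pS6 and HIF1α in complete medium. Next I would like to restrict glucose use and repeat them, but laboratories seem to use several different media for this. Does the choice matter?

Data of this kind usually come from activating cells, moving them into either reduced-glucose or galactose medium, and blotting lysates the next day. The bands therefore reflect both the sugar that was removed and how the cells adapted.

That adaptation makes the choice decisive. With galactose, nitric oxide production ceases and respiration recovers, so AMPK remains inactive and mTORC1 persists. With glucose merely reduced, AMPK turns on and mTORC1 activity falls sharply. HIF1α is lost either way and cannot distinguish the two states.

For your question, reduce glucose and put no other sugar back. Allow 8 hours of activation in ordinary medium, wash, and set up a range from 10 mM down through 2 mM to zero in medium with dialysed serum. Lyse roughly 20 hours afterwards. Add pACC to your panel, check viability, and use 20 nM rapamycin as the reference for inactive mTORC1. You are looking for pS6K to fade as pACC strengthens.

The evidence is qualitative and does not cover the first few hours, so let your own titration set the threshold.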